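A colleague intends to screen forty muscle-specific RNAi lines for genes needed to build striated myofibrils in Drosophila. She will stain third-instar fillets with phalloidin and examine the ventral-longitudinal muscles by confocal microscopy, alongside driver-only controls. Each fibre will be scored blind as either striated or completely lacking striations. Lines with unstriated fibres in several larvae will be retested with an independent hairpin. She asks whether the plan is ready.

Some of these knockdowns will probably yield small larvae, so it is reasonable to ask whether collecting by stage is enough. Size becomes an issue when the outcome is sarcomere length, which increases with larval size in these muscles, very likely within the third instar as well. That pattern differs between labs, so anyone comparing lengths should check it in their controls and, where it matters, match or adjust for fibre length.

Her outcome, however, is the complete absence of striations. A small larva with somewhat shorter sarcomeres still has obvious bands, spaced several micrometres apart and easily resolved by confocal imaging. A shift in their spacing cannot move a fibre into her unstriated category. A size calibration would therefore change none of her scores, and restricting fibre lengths might discard the most severely affected animals.

The plan already includes concurrent controls, blind scoring and confirmation with a second hairpin, which suit the question she is asking. She should run the screen as written.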